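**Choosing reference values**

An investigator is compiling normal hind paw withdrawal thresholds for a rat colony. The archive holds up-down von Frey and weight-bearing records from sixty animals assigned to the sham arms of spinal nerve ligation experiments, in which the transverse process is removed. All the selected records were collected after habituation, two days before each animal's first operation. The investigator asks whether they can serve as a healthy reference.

Records like these arise because ligation experiments routinely test every rat before surgery and file the results under its assigned group. The word "sham" on such a record describes what was later done to the animal.

Caution is needed when shams are measured after the operation. Two weeks after nerve exposure and bone removal, the operated-side paw may overreact to strong forces even though threshold and weight bearing are normal. Evidence for this is limited and differs among laboratories. Anyone using postoperative shams should therefore check by grading responses well above threshold and comparing the change in curve area with that in naive rats.

Here, every measurement preceded the first incision. No surgical effect could have been present, and there is no recovery to demonstrate. The investigator should proceed in the ordinary way, confirming that age, sex and testing conditions are comparable and treating each rat as one independent observation. The thresholds can be summarized by their median and spread, with weight bearing reported separately, and used as a healthy reference for similar animals.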